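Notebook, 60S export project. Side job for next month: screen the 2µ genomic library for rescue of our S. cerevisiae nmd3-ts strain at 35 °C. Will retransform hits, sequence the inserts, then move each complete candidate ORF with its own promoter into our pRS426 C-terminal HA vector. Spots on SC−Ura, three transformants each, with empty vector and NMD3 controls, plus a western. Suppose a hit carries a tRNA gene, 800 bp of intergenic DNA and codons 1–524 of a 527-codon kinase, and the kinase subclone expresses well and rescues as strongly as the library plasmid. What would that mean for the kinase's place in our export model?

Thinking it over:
My first inclination would be to call the kinase a dosage suppressor and draw it near Nmd3. The tRNA gene is the obvious rival, but a subclone containing only the ORF and its promoter leaves that behind, and equal rescue would make it unnecessary. A chromosomal revertant is also unlikely after retransformation, with three transformants and an empty-vector control. Losing three codons from 527 should leave the catalytic domain intact, so the library version could easily be active.

But what protein does each plasmid actually make? The library insert lacks the last three residues and the stop codon, so translation continues into vector sequence. My subclone restores those residues and then attaches HA. Neither produces the native C terminus. Their agreement feels like independent confirmation, yet they share the same alteration in the one respect where three residues can matter greatly.

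A peroxisomal targeting tripeptide has to be at the very end, as does a CaaX prenylation motif. Truncation and tagging would each disable either signal. A kinase normally confined to an organelle or membrane could then reach the cytosol or nucleus at high copy and phosphorylate things it never usually meets. That could give real rescue without any normal role in 60S export. A strong western band would not distinguish this, because it reports abundance and says nothing about location. Most kinases have no such signal, so I consider this a minority risk, but it would change the interpretation completely and is cheap to settle.

I would read the result as good evidence that an overexpressed kinase with an altered tail suppresses nmd3-ts, and keep it out of the model for the moment. I will look at the terminal sequence and spot one more construct alongside the others, the full ORF in pRS426, untagged, with its own stop and terminator. If that rescues, it earns a place as a dosage suppressor, possibly indirect. If it fails, mislocalisation or lost tail regulation becomes my leading explanation.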